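How often is a dim stain just an obstructed one? I have been reading that HIV-1 capsids in the nucleus wear a coat of host protein that keeps antibodies off. A drug that dislodges it restores staining in one cell type, while T cells also need methanol, for reasons unknown.

Then there is the immune receptor Siglec-1, which one antibody partly misses until neighbouring sugars are removed, probably because they block its approach. A different antibody hardly notices them. Both targets are present all along, and preparation decides how much is seen.

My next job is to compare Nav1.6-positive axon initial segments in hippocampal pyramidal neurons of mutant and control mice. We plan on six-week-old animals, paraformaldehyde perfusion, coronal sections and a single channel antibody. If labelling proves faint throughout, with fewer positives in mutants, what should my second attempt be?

I too would be judging abundance through one antibody's access. Crosslinks could be my equivalent of the coat and the sugars, and uneven hiding would have me announce a channel loss that isn't there. I can't expect to displace crosslinks with a competitor, so I would start from new tissue.

In Purkinje cells, a mutant deficit seen with paraformaldehyde can vanish under glyoxal and a better antibody, probably because masking and weak signal produced it. For hippocampus, that is only a lead. I would try 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, postfix overnight, and screen antibodies on controls. Purkinje segments are best found by their Kv1.2-positive pinceaux, given all the ankyrin-G in the granule layer, but my neurons have no pinceau, so I would use ankyrin-G. Then I would stain both genotypes under both fixatives with the same antibody and landmark, withholding any claim of reduced levels if only paraformaldehyde showed a gap.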